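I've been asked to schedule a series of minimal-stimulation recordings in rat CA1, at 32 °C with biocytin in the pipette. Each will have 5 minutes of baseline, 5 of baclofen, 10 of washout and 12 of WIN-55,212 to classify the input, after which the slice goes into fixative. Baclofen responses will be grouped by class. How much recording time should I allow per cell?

I notice a long exposure to a greasy compound in a sequence of drugs. Effects of such exposures tend to persist, probably because the compound collects in the slice, and they can distort whatever is measured next. If WIN preceded baclofen, I would want a 2-minute pulse at 1 µM under fast flow, with about 5 minutes to recover.

But nothing is measured next. WIN may well still be acting when I lift the slice out, and it cannot change baclofen data that are already saved. Its persistence doesn't spoil the classification either, which needs only a fall in amplitude.

I'll keep the 12-minute application and add no recovery period. That comes to 32 minutes of recording per cell, followed directly by fixation.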